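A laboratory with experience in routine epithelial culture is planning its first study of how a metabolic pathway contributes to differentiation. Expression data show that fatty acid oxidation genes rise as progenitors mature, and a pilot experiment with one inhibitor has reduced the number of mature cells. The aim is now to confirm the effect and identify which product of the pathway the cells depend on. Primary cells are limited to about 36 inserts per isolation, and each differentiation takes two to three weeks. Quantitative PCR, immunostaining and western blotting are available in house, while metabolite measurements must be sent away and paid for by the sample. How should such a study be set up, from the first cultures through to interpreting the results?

I would confirm the effect first, find the missing product by rescue second, and pay for metabolite measurements last. Use at least three independent isolations for key results, with every comparison made within an isolation.

1. Establish the baseline and dose. Spend the first isolation on a short time course and titration, and freeze spare progenitors. For etomoxir, try 1, 3 and 10 µM, since high doses disturb CoA and inhibit complex I. Choose the percentage of mature cells by staining as your primary endpoint, counted blind alongside total cell number.
2. Confirm it independently. Target CPT1A with two hairpins or guides, checking loss by western blot. Stain for proliferation and death, and compare early with late treatment to find the sensitive window.
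3. Test rescues. Octanoate at about 100 µM largely bypasses CPT1, while sodium acetate at 1 to 5 mM supplies acetyl-CoA. Pyruvate at 1 to 2 mM offers alternative fuel, and N-acetylcysteine at 1 mM probes redox stress. Match pH, sodium and solvent, and check what the medium already contains. In airway cultures, 5 mM acetate can itself block differentiation and so hide a rescue. Your cells may differ, so check acetate alone and lower the dose if markers fall.
4. Budget the inserts. Vehicle and inhibitor, each with no supplement or one of three rescues, make eight conditions. Four inserts each uses 32, leaving four spare. Take two for early qPCR and two for final staining, then rotate in other candidates.
5. Send a targeted set. Control, inhibited and best-rescue samples from three isolations make nine. Ask for acylcarnitines, acetyl-CoA and TCA intermediates, agreeing input and quenching with the facility beforehand, since inserts may need pooling. Harvest after 24 to 48 hours of treatment, before cell composition changes.

Octanoate rescue supports a need for fatty acid oxidation. Acetate rescue suggests acetyl-CoA, but acetate can also be burned, so follow up with histone acetylation blots and ACSS2 knockdown. Separately, test whether restricting cytosolic acetyl-CoA with ATP citrate lyase knockdown or BMS-303141 reproduces the defect. Responses vary, so confirm that histone acetylation fell before accepting a null. A supplement that raises controls equally may be acting independently. If nothing rescues, consider poor uptake or lipid accumulation, and if efficient genetic loss has no effect, suspect an off-target drug action before going further.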